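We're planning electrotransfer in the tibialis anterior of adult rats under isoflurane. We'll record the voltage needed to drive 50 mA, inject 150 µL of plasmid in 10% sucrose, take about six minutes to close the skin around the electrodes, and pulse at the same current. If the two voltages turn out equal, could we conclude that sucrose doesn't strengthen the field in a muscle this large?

You would have one observation before an intervention and one well after it. Such a pair cannot distinguish no response from a response that has come and gone. In brain tracing with manganese, some regions light up on MRI within hours and dim by the following day, probably as the tracer clears, so late scans undersell them.

Your second voltage is that late scan. Sucrose could lower conductance, raising the voltage needed, only for the effect to pass during suturing. You would then dismiss a useful carrier. Equal voltages would show only that there was no evident gain at six minutes.

With 50 µL in mouse muscle, around 40% of the conductance drop is lost in a minute and the rest by five, probably through ion influx and dispersal. Waiting also reduces expression, so pulses there should follow injection immediately. I suspect the same in rats, although volume and perfusion may change the pace. Compare delays of zero, one and five minutes in separate muscles, measuring pulse conductance and expression. If recovery is at work, the immediate group should show the lowest conductance. Meanwhile, plan to arm, inject and pulse at once, and suture afterwards.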